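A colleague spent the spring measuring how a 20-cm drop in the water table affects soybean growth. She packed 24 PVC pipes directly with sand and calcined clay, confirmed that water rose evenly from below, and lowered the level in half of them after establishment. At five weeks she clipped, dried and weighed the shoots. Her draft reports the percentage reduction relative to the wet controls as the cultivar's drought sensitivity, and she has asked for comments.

That percentage could misstate drought sensitivity, because it assumes the controls grew normally. In wick-watered sand and calcined clay, soybean can become stunted and shallow-rooted when the PVC is unlined. Using identical pipes throughout does not guarantee that the effect cancels, since rooting depth also affects access to water.

She should inspect root depth in a few control columns, then repeat the work with polyethylene tubing inside every pipe, borders included. The tubing must stay open at the bottom to maintain wicking, and it belongs there whether or not she wants the roots. Evidence for the stunting is narrow, and neither its cause nor its size is established, so no correction factor can repair her numbers. Adding several bare pipes alongside the lined ones would let her compare shoot mass and rooting depth herself.

Her clay also remains unproven. Even wetting and five weeks of growth do not show that plants will survive the season, and some products cause necrotic leaf spots and early death. She should take a batch through to maturity before repeating the experiment.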